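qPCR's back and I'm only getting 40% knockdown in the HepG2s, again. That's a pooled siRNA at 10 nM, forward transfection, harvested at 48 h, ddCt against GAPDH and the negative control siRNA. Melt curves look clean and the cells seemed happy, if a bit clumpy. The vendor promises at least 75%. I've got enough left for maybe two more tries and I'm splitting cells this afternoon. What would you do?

I'd switch to reverse transfection at today's split, because clumpy HepG2s take up siRNA poorly.

- Make a single-cell suspension with thorough trypsinization and a 40 µm strainer.
- Per 24-well, add about 60,000 cells to complexes made with 1.5 µL RNAiMAX, in 500 µL total.
- Compare 10 and 30 nM with matched negative controls, and include a validated positive control siRNA if available (use another reference gene if it targets GAPDH).
- Harvest at 48 hours, saving the remaining siRNA for your last try.

If the positive control also falls short, change the delivery reagent or electroporate. If it exceeds 80% and your target stays near 40%, check the same cDNA with a second primer pair, then send the vendor those data and request a replacement.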